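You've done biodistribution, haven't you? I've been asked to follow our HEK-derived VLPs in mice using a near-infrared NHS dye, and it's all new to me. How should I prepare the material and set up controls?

I haven't done animal work myself, but the priority is showing that your signal comes from VLPs, since free dye and labelled extracellular vesicles also give convincing images.

1. Purify the VLPs by size exclusion into PBS, ideally from serum-free medium. Avoid Tris, glycine and carrier protein, which consume NHS dye.
2. Choose a sulfonated dye such as IRDye 800CW to limit sticking. Start with 0.5–1 mg/ml protein and 20–100 µM freshly dissolved dye at pH 8.3, for an hour at room temperature in the dark, with DMSO below 2%.
3. Quench with 50 mM Tris and repeat the size exclusion. Scan an SDS-PAGE gel for free dye at the front, and repurify if necessary.
4. Check size, concentration, endotoxin and fluorescence per particle. Use the lightest labelling you can detect well, because heavy labelling alters clearance. Check for dye release after incubation in mouse serum at 37 °C.
5. If yours are enveloped Gag VLPs, co-purified vesicles can take most of an amine-directed label even as a minority. This may vary with the chemistry, so label a Gag-GFP batch, using a far-red equivalent if your microscope needs it, and count the GFP spots carrying dye. If the dye is mostly on other particles, consider a Gag-fused reporter instead.
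6. Prepare controls of vehicle, quenched dye matched for fluorescence, and mock-transfected supernatant processed identically. These show autofluorescence, the dye's own distribution and the contribution of HEK vesicles. Before dosing, check whether the mock, labelled at a matched vesicle concentration, accounts for your preparation's fluorescence. If you are testing targeting, add VLPs without the ligand.
7. Pilot in two or three mice under your approved protocol, starting around 10¹⁰ to 10¹¹ particles in 100 µl intravenously. Image before dosing and at 1, 4 and 24 hours with fixed settings, then size the main study from the pilot, often about five mice per group per endpoint.
8. Collect blood, perfuse and image the excised organs, since whole-animal images favour superficial tissue. For quantification, compare homogenates with blank tissue spiked with retained dose material.

Expect mainly liver and spleen signal. Strong early kidney and bladder signal suggests free dye or fragments, and late signal can outlast the particles, so confirm key findings by staining for a VLP protein. Start alfalfa-free chow one to two weeks ahead to reduce gut background, and shave the imaging area.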